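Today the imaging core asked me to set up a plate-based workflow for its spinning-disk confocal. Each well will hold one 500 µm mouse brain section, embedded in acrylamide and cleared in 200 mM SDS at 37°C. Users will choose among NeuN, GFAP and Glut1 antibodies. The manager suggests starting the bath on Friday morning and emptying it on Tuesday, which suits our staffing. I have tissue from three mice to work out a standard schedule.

Friday to Tuesday is four days, and I can't assume that extra lipid removal is harmless. Sections like these label best with one or two days of SDS. By three, the stain already stops closer to the surface, most likely because epitopes are being damaged. An automated check of DAPI or the top plane would miss that.

My first plate will cross each antibody with one, two and three days of clearing, using all three mice. I'll limit staining to 24 hours so that slow penetration shows, and lock the exposure settings for each antibody. I also need an objective that can reach through the whole section.

The script should segment each plane, subtract mean intensity outside the objects from mean intensity inside, and report peak signal and the depth where it halves. I need both numbers, because a section with fewer epitopes depletes less antibody and can look deceptively uniform.

I'll offer a shared schedule only if it suits all three antibodies. Reports from elsewhere are mixed, so I'll check fully stained centers here and repeat the plate for every new antibody.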